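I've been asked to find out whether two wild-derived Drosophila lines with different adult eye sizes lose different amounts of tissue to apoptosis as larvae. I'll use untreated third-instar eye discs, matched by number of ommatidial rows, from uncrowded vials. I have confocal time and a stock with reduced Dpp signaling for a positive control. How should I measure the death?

The lines might develop at different speeds, but matching by rows takes care of stage. What bothers me more is that I'd be approving a detector on an exaggerated case and then using it on a natural one. A detector blind to the natural case could pass that test.

If I reached for anti-cleaved Caspase-3, the Dpp discs could glow while both lines looked empty. I might then dismiss apoptosis as an explanation for eye size without ever having measured it.

So I'll try anti-cleaved Dcp-1 at 1:200 on both lines, with Caspase-3 on separate siblings, as both are rabbit antibodies. Dcp-1 can pick up otherwise missed progenitor death just ahead of the furrow, but that isn't seen in every lab, so I need to look for myself. I'll locate the furrow with phalloidin and calculate the positive fraction of anterior eye-field pixels at one threshold. Any signal should nearly vanish when I knock down *reaper*, *hid* and *grim* together. Two blank stains would leave the question open.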